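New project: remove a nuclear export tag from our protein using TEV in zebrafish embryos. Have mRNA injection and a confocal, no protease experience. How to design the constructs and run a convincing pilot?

I'd build NES, TEV site, protein, fluorescent tag, in that order, so the fluorescence follows your protein into the nucleus. Use the standard TEV site, ENLYFQG, keeping the final glycine. Put a short flexible linker before it and a charged spacer of about ten residues, such as FLAG plus two glycines, after it. A site right against a folded domain can cut poorly in mammalian cells, so this is a cheap precaution in fish. Make sure the protein has an NLS, or add one, as losing export alone may not concentrate it there.

Put the substrate and protease in separate pCS2+ vectors and make capped SP6 mRNA. Choose codon-optimised TEV with the S219V mutation to limit self-cleavage, and link a second colour through 2A to mark expression.

Inject 1 nl at the one-cell stage, starting with 100 pg substrate, and compare:

- Substrate alone should stay cytoplasmic.
- Substrate with 25, 100 or 200 pg TEV should become more nuclear.
- Catalytically dead TEV (C151A), or an uncleavable substrate with active TEV, should give no shift.
- Protein without the NES shows the maximum shift.
- TEV alone reveals toxicity against uninjected siblings.

Include a nuclear marker and image at 6 and 24 hours. Measure nuclear-to-cytoplasmic ratios in about ten embryos per group across three clutches, treating embryos as replicates. Confirm cutting by western blot of deyolked embryos, using a gel that resolves the small shift.

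If cutting is poor, lengthen the linkers. If the substrate starts out nuclear, add a second NES. For later or tissue-specific removal, use heat-shock or tissue-driven transgenes, since mRNA acts early and fades.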